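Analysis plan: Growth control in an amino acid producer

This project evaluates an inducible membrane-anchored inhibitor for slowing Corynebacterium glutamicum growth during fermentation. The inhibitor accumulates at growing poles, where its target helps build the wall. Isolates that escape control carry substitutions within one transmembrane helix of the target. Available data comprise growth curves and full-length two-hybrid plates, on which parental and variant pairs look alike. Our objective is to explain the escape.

The primary outcome will be polar occupancy, calculated as independently marked growth poles containing fluorescent inhibitor divided by all marked poles. Each substitution will be rebuilt at the native locus. Comparisons will require intact fusion at similar abundance. The existing plates will not count as proof of retained binding, because full-length signals can survive a loss of recruitment.

The second outcome will be two-hybrid interaction with the inhibitor's targeting segment, run beside the full-length protein. We will select this segment from truncations and domain swaps by polar localization, regardless of growth inhibition. This analysis will be dropped if no stable segment localizes. Co-immunoprecipitation from C. glutamicum will provide confirmation, normalized to the parent across biological replicates.

Specificity controls will compare depletion of the target with depletion of another complex member. Morphology without inhibitor will be secondary.

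Lost occupancy, reduced segment binding and normal morphology will support impaired recruitment. Preserved occupancy will prompt tests of activation or tolerance. Because this reasoning rests on sparse evidence from septal inhibition, we will first confirm target-dependent polar localization in the parent.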